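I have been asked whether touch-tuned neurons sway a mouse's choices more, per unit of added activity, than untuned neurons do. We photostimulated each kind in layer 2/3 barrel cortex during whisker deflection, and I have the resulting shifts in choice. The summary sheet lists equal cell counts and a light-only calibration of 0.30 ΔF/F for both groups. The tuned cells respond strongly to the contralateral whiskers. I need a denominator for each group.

I cannot divide both shifts by 0.30. During touch, inhibition costs untuned and oppositely tuned cells about 0.1 ΔF/F, while well-driven cells reach roughly the sum of their light and touch responses. My provisional denominators are therefore the full 0.30 for tuned cells and 0.20 for untuned cells. Any shared denominator, discounted or not, would make tuned cells look about 50% more influential even if they were equally effective. Since that loss is only a rough guide, I will extract combined minus touch-only responses for each group before reporting anything.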